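An enzymologist would naturally assume that using one buffer mixture at every pH makes a fair comparison. Yet such a mixture can inhibit fatty acid α-dioxygenases, by an unknown mechanism, so that an enzyme with a broad working range seems to have one sharp optimum.

Similarly, sugar is added to keep wall-free fungal cells from bursting while they take up DNA. In Ilyonectria, the customary sorbitol yields almost no transformants, whereas mannitol works, for reasons unknown. In both cases, a plentiful ingredient chosen as mere support decides the result.

**Exercise**

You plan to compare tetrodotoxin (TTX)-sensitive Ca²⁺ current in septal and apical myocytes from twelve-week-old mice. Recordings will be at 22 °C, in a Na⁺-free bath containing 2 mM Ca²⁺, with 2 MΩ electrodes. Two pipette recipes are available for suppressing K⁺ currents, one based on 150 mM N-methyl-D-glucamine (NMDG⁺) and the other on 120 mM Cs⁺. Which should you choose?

**Solution**

The pipette cation corresponds to the buffer and the sugar: it is so concentrated that two candidates with the same nominal job may give different answers. Here, unlike in those cases, the mechanism is known. Cs⁺ passes weakly outward through Na⁺ channels, and TTX blocks this flow together with Ca²⁺ influx. Subtraction therefore reports the two combined. Septal current reads low, while apical current appears purely outward, so a difference in amount would be mistaken for presence versus absence.

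Choose NMDG⁺, which does not permeate. Combine 150 mM with 4 mM Mg-ATP and 5 mM EGTA, and adjust to pH 7.3 with HCl. Correct any overshoot with Tris base, since CsOH, KOH and NaOH all introduce permeant ions. Use identical solutions for both regions, subtract records in at least 10 µM TTX, and compare current–voltage curves normalised to capacitance.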